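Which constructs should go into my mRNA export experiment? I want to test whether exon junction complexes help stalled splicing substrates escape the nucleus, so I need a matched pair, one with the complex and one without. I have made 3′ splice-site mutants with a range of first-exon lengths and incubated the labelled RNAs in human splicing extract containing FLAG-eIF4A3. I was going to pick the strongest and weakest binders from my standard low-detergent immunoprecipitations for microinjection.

Stalled substrates can carry eIF4A3 either loosely through the spliceosome or clamped on by MAGOH–Y14, and only the clamped form survives 1% Empigen BB. Your current ranking mixes the two, so even a strong binder might lack the complex.

Before injecting anything, repeat the pulldowns with and without 1% Empigen in the binding and wash buffers, omitting crosslinking. Choose a positive construct that remains bound in Empigen and a negative one at tag-only background. Confirm the pair in reactions containing FLAG-Y14, which still retrieves clamped RNA in Empigen despite binding it indirectly.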